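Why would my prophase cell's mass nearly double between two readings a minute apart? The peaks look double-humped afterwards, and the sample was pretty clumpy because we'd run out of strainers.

Most likely a second cell joined yours, and you were weighing both. A cell gains only around 0.1% of its mass per minute, and division would not increase the total. A near doubling with double-humped peaks in a clumpy sample fits two cells passing through close together.

You can separate the possibilities by comparing raw peaks before and after the jump.

1. If the spacing between humps varies from pass to pass, two separate cells are probably sharing the trap. Flush them out, dilute the sample and load a new cell.
2. If the shape is consistent and the mass stays high, a cell or clump has probably attached to yours. Check the camera if you have one, and start again from a better dispersed sample.
3. If single beads also give distorted peaks, suspect a partial blockage or bubble. Backflush, clean and refill with degassed medium. This is less likely, and bear in mind that higher vibration modes normally give peaks with several lobes.

Keep the trace up to the last clean peak, exclude the rest and record why. Halving the later values won't rescue them, because you don't know the second cell's mass and overlapping peaks don't add reliably.

For the next run, pipette gently about ten times with a P1000, let large clumps settle for two or three minutes, and load from the top at roughly 100,000 cells per mL or less. Check a drop under the microscope first. If the clumps are stringy, DNA from dead cells is probably holding them together, so try 20 to 50 µg/mL DNase I for ten minutes in medium containing magnesium. Keep everything warm, since chilling disrupts mitosis.

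It is also worth asking your flow facility for a few tubes with 35 µm strainer caps. They remove the larger clumps, although doublets still pass through, so you will need the dilution too.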